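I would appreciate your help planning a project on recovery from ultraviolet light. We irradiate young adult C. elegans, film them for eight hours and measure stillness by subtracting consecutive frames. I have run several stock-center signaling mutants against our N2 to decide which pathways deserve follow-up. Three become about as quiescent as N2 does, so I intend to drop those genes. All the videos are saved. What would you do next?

Keep those three until you have compared them in a common background. Each result currently reflects everything the stock carries, including any suppressor, and repeating the recordings cannot separate those contributions.

First, test the mutants, your N2 and your mating males for fln-2(ot611) by sequencing. It occurs in several stocks, including ceh-17(np1), where reduced lethargus quiescence becomes visible only after outcrossing. The suppressor there may be ot611 or another variant. That masking concerns one stock during molting, so you cannot assume it applies after irradiation.

Second, backcross each mutant to verified N2, confirming that you keep the intended allele and lose ot611 if it was present. Irradiate and film N2, the purchased stock and its backcrossed derivative together, with unirradiated controls for locomotion.

Third, use your saved videos to fit sleep bout duration against prior motion duration, with a genotype interaction and a random effect for worm. During lethargus, this exposes impaired sleep lengthening in both stock and outcrossed ceh-17. See whether irradiated N2 has a positive slope before relying on it.

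Drop genes that still look normal, and attempt rescue for any deficit that emerges.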